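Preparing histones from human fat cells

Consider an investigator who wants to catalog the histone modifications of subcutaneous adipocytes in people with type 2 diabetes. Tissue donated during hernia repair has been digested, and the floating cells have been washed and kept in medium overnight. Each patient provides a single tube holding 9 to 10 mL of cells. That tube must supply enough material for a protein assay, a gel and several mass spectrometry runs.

More than 95% of a mature white adipocyte is fat. There is probably little cytoplasmic protein to remove, so the customary first step of isolating nuclei offers little benefit. It also makes yields low and erratic. Putting whole cells straight into acid can provide two to three times as much protein, and the product remains rich in histones because most nonbasic proteins precipitate while the oil floats.

Drain off the medium and add 0.33 M (0.66 N) sulfuric acid. The best ratio is unsettled, so begin with a volume equal to the packed cells. Only water dilutes the acid, making its final molarity 0.33 × acid volume / (acid volume + residual aqueous volume). Homogenize at once with five Dounce strokes, centrifuge at 250 × g for 10 minutes, and draw off the oil.

Retain both the sediment and the aqueous phase, as either can carry histones at this stage. Resuspend them together, move them to a clean tube and rotate slowly at 4°C for 2 hours. Centrifuge at 100,000 × g for 60 minutes at 4°C, using a lower speed only after validating it. Precipitate the supernatant with 25% trichloroacetic acid.

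A Bradford assay against albumin should show roughly 80–140 µg of protein. Histones typically account for about two thirds of the Coomassie stain, although comigrating globins, ribosomal proteins and fatty acid binding protein can flatter this estimate. To assess recovery, immunoblot whole cells beside extract, matching lanes by cell equivalents, since matching by protein would conceal losses. Look for nearly all the H3 and at least 70% of the H2B. The same blot on split samples will settle the acid volume.

The evidence behind this procedure is narrow and does not cover intact tissue, frozen tissue or brown fat. Nuclear isolation remains appropriate when a nuclear fraction is itself required. For higher purity or a comprehensive catalog of variants and modifications, add chromatography after the direct extraction.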